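When you measure [D-Asp3]MC-LR by positive-mode LC-MS/MS, a peak with the right retention time, precursor and Adda fragment is not necessarily one compound. In extract of E. coli engineered to make microcystins, two isomers called dmAdda variants overlap it on polar-embedded C18 with acetonitrile and formic acid. They share its m/z 981.5 precursor and its 135.08 fragment, so quantifying on that transition counts them as analyte. In such extract they are under 1% of total microcystins, yet by a rough estimate they outweigh a scarce analyte severalfold. Don't count on an ion ratio to expose them, since that depends on which ions you choose.

These isomers lack a methyl on the Adda backbone, whereas the analyte lacks one at residue 3. The Adda terminus that gives 135.08 is intact in both. Fragments that span just one of the two sites differ by 14 Da and tell them apart.

| Isomer | Fragments of m/z 981.5 |
|---|---|
| [D-Asp3]MC-LR | 539.3, 375.2, 599.4 |
| dmAdda variants | 553.3, 361.2, 585.3 |
| [Dha7]MC-LR | 539.3, 361.2, 599.4 |
| O-demethylated Adda variant | 553.3, 375.2, 585.3 |

Run a real extract alongside a [D-Asp3]MC-LR standard, because the standard alone cannot reveal what is in your sample. Identify the analyte by all three of its fragments, and look for 553.3, 361.2 and 585.3 under its peak. If they rise together beyond anything the standard shows, dmAdda variants are present. At high resolution, a 121.1011 fragment also flags them, even when the analyte's own 135.1168 is present.

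To measure the analyte separately, the first thing to try is 539.3 as quantifier and 375.2 as qualifier. These ions work for identification, but their quantitative performance is not established, and they are weak at low analyte levels. Validate them and their quantitation limits on your instrument. Use a standard to confirm separation from [Dha7]MC-LR, which also gives 539.3.

The variants are not found in every sample. They are undetected in cultured Microcystis aeruginosa PCC 7806, which makes both MC-LR and the analyte. Limited evidence places them in a dietary supplement, and apparent analogues in a bloom. Their usual levels in blooms and water, and their overlap on other columns, including ordinary C18, are not established, so run the check whatever your sample or column.

If the dmAdda fragments are absent and sensitivity is adequate, this interference is unlikely to matter in that sample. If they appear under the analyte, report summed isomers until you have validated a selective transition.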